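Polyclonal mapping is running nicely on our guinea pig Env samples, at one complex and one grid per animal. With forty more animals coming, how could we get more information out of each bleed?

I'd keep your standard complex for all forty and add a separate one with a stable, related heterologous trimer that the sera bind in ELISA. It can reveal conserved gp41 responses missed on the immunogen, which you still need for strain-specific ones. The gain is uncertain, so pilot a few animals first. Compare groups on each probe and on the combined epitopes, reporting negatives as "not detected with these probes."

- Collect similar particle numbers per complex and use focused classification to estimate occupancy at each epitope, treating it as semiquantitative.
- Reserve serum for ELISA and neutralization, so you can relate epitopes to function.
- Map the best neutralizers on trimers from the strains they neutralize, or an epitope knockout to confirm specificity.
- Titrate Fab over three fivefold steps in a few animals to rank their responses.
- Take the two or three most interesting samples to cryo-EM.

Guinea pig bleeds are small, so digest once, freeze Fab in single-use aliquots (0.5 to 1 mg per complex) and save the demanding experiments for terminal bleeds. Bank spleen cells then too, in case you want monoclonals.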